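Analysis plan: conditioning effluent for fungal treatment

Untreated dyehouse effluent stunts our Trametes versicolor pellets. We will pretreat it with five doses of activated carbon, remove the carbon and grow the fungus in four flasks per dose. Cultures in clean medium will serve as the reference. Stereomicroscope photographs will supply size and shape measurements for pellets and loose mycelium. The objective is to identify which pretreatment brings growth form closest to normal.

Ranking by morphology number is conventional, but could conceal recovery. Because it is about (solidity/aspect ratio)^1.5, rounder pellets may score no better when scattered healthy outgrowth also reduces solidity.

We will therefore rank pretreatments on their separate differences from the reference in diameter, aspect ratio and pelleted share of fungal area, using flasks as replicates. Declining solidity will not count against a dose until microscopy has distinguished regrowth from injury or segmentation error. That inspection is essential, since the evidence for this effect is narrow and comes from another fungus.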